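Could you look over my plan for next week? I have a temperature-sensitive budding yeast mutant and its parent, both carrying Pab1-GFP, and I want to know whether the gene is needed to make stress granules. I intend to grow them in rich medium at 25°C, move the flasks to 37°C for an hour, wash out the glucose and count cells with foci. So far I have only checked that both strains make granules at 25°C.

Shorten the shift. An hour at 37°C can itself suppress granules induced by glucose withdrawal, so both strains could fail whatever your gene does. Resuspend cells in glucose-containing medium prewarmed to 37°C, hold for about 10 minutes, then starve for 10 minutes in warm glucose-free medium. Include fed and unshifted controls.

These timings rest on limited evidence, so first check that the shifted parent responds nearly normally. If its granules are sparse, reduce the heating instead of starving longer. If the mutant seems unaffected, try an hour at 33°C and confirm inactivation.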